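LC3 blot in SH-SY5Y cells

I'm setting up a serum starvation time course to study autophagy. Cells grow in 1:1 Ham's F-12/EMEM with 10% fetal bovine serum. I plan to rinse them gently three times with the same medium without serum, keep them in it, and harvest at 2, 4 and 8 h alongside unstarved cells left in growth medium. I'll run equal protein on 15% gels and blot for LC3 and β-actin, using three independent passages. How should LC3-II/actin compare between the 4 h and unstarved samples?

Your LC3-II band begins as cytosolic LC3-I, which is lipidated onto autophagic membranes as serum withdrawal lowers growth factor and mTORC1 signalling. Amino acids and glucose remain, so the stimulus is milder than a salt solution, but three rinses and four hours should be enough to engage it.

LC3-II then has two exits: the outer-membrane pool is recycled to LC3-I, and the inner pool is degraded in lysosomes. The band could stay flat or fall if clearance kept pace with production. That is possible, but depletion is more of a concern with harsh or prolonged starvation than with four hours without serum.

At harvest and blotting, LC3-II could be left in detached cells or an insoluble pellet, or pass through the membrane. Such losses would have to be greater in starved samples to hide a rise, which is unlikely with gentle rinsing, SDS-containing lysis and 0.2 µm PVDF. Actin should change little over this interval.

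I would expect LC3-II/actin to be higher at 4 h than in unstarved cells, probably modestly. If you also want to claim increased autophagic flux, add paired fed and starved wells with bafilomycin A1 for the final two hours.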